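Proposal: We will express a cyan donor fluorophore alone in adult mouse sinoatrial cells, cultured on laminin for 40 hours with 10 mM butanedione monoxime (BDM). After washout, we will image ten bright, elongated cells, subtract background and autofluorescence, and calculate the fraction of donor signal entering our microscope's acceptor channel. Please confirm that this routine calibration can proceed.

Review: Handpicked cells made me pause, since a favoured remnant can give a false account of the group it came from. Cultures in BDM can shorten and round up while retaining a few convincing spindles. Findings differ among laboratories, so check whole fields if you ever claim that shape is preserved.

For selection to bias this result, however, the chosen cells must differ in the quantity measured. Donor bleed-through is set by the fluorophore's emission spectrum, the filters and the detector. Even if most neighbouring cells round up, the coefficient will be the same. Proceed with BDM and the ten cells as written, using the optical settings intended for your later experiments.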